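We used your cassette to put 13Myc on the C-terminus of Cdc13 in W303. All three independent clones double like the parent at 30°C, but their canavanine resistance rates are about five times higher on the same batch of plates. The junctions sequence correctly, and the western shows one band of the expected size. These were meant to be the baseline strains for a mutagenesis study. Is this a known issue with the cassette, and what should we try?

My best bet is that the tag slightly impairs Cdc13. I don't know of a general mutator effect of 13Myc cassettes, but three independent clones implicate the construct, and normal growth, junctions and protein size don't establish normal telomere capping. I wouldn't use these as baseline strains yet.

CAN1 lies only about 33 kb from the left telomere of chromosome V. Occasional uncapping could let resection reach it, leaving single-stranded DNA that mutates readily, or cause loss of the chromosome end. Either could be too rare to affect doubling time yet supply most of your resistant colonies. This assumes your reporter is at the native locus, so check how it was restored, since standard W303 is can1-100. A less likely cause is a background difference, so confirm that your control is the exact stock you transformed, with the same RAD5 or rad5-535 allele.

The most informative test is to compare tagged and untagged strains with CAN1 moved to an internal site and the native copy deleted, using 12 to 24 cultures each. Choose a site well over 100 kb from either telomere, since resection can reach 70 kb or more in some cells and its extent in your strain is unknown. If the increase disappears, the effect is regional. For a quicker clue, amplify and sequence CAN1 from about 20 independent resistant colonies per strain. Multiple substitutions suggest damaged single-stranded DNA, though single changes don't exclude it, while loss of CAN1 and a distal marker suggests terminal deletion. Deleting REV3 should remove the excess point mutations if they come from error-prone copying of the exposed strand. Check telomere length by XhoI Southern blot too, although normal length won't exclude a capping defect. A backcross will show whether the high rate segregates with the tag.

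If the study doesn't need the tag, use untagged CDC13. Otherwise, try a smaller tag such as V5 or 3FLAG on a flexible linker, or an N-terminal tag under the native promoter. Make it markerless and keep the native 3' UTR, because the cassette's terminator can change expression. Validate the replacement by mutation rate at native CAN1 and telomere length after about 100 generations. If you must keep 13Myc, put it in every strain and include untagged controls, since it may interact with your other mutations.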